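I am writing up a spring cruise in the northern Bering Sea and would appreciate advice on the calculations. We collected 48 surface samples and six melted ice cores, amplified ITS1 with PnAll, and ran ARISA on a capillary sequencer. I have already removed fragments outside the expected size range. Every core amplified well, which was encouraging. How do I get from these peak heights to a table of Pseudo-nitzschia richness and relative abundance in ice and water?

Some of your remaining peaks are probably not Pseudo-nitzschia, especially in the cores. Fragilariopsis oceanica is a perfect match for PnAll, and its product survives your size filter. Where only one or two true species occur, counting it overstates richness by 50–100%, and its signal also dilutes every proportion. Step 2 below matters most.

1. Run sequenced products to find your own instrument's offset. Apply that correction and use bins one base wide.

2. Put each peak in one of three groups.
   - The targets are P. pungens (142 bp), P. obtusa (147), P. seriata (150 and 151), P. delicatissima (168), P. arctica (178) and P. granii (180). Size cannot separate P. australis from P. seriata at 150, and the 178 and 180 peaks migrate 1 bp above their predicted lengths.
   - The 190 bp peak is F. oceanica.
   - Everything else is unassigned, even to genus, because other cold-water diatoms may amplify.

3. Report the number of target species as richness, with the two P. seriata genotypes combined. Beside it, give an upper estimate that adds the unassigned peaks.

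4. Calculate relative abundance as a species' height divided by all target heights in that sample. A core with no target peaks has zero richness and undefined proportions, however well it amplified.

5. Give F. oceanica and unassigned peaks separate columns, expressed as percentages of the entire signal.

6. Redo the comparison of ice and water with unassigned heights in the denominator, and sequence any peak that changes the outcome. Also sequence your common peaks now and at intervals. If regional diatom sequences are available, screen them for primer matches and product lengths.

State in the paper that proportions represent amplified ITS1 copies and that the target-only denominator lacks validation against cell counts. Before comparing with published values, match their signal measure, cutoff and denominator, which may include F. oceanica.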